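A lake ecologist would naturally assume that if the methanogen inhibitor BES leaves methane production unchanged, methanogens contribute nothing. Yet in oxygenated water BES can also stimulate production, possibly through photosynthetic bacteria, so a real loss could be concealed.

An embryologist might likewise trust Smad6 to inhibit only BMP signalling. At higher doses in sea urchins it also suppresses Nodal responses, probably through related machinery, exaggerating BMP's role in patterning. Either inhibitor reports the sum of its actions.

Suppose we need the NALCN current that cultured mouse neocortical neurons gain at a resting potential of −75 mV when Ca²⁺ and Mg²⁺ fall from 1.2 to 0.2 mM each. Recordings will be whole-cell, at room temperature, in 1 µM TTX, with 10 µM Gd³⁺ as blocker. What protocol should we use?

Gd³⁺, too, will report everything it acts on. Its second target here is probably a voltage-dependent outward current that appears in low divalents. This offsets inward NALCN current near rest, so the error follows the lake rather than the embryo, and a real contribution may look negligible.

Smad6 can be made selective by dose, but here the useful variable is voltage. Step from −100 to −50 mV without leak subtraction, and subtract the low-divalent response in Gd³⁺ from that without it. Contamination appears least near −100 mV, so check that this difference divided by voltage plateaus there. Taking reversal as 0 mV, multiply the −100 mV value by 0.75. The scaling assumes an ohmic channel, and NALCN in cell lines can lose conductance at negative voltages, so state that the estimate is rough and the true current could be considerably larger.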